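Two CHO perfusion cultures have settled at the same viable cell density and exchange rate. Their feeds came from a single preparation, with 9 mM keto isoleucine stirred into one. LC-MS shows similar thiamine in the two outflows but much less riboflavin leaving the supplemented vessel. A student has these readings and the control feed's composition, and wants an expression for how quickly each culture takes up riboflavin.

The usual calculation gives both cultures the control's inlet concentration, but keto isoleucine can deplete riboflavin in fresh medium without any cells. Matching thiamine proves nothing, since it remains essentially unchanged even when it forms adducts.

At steady state, whatever enters must leave, react or be consumed:

D × Cin = D × Cout + L + q × Xv.

Here D is perfusion rate, Cin and Cout are inlet and outlet concentrations, L is the chemical loss rate per vessel volume, and Xv is viable cell density. Uptake per cell is therefore

q = [D × (Cin − Cout) − L]/Xv.

Substituting the control's inlet adds a false uptake of D × (Ccontrol − Cin)/Xv. If half the vitamin disappears beforehand and 0.25 of the original amount exits, you count 0.75 instead of 0.25, tripling the answer when L is negligible.

Losses that large are plausible but thinly documented, so measure Cin in each finished feed, using standard addition to exclude ion suppression. Estimate L from cell-free medium held under culture conditions. If the feeds match throughout use, the false term vanishes.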